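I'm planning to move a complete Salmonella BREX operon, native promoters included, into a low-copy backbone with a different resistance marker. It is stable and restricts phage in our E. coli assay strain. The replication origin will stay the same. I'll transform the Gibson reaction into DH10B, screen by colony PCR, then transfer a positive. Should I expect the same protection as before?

Best answer: Most people would ask about gene dosage, but your unchanged origin should keep that similar.

I'd look at the stopover in another strain. Growing cells that carry something burdensome tends to leave you with the ones that carry it least. For instance, when an enzyme is used to write mutations at a bacterial regulator's binding sites, longer growth can reduce the signal, probably because heavily affected cells fall behind.

Your stragglers would be cells with working BREX. A broken operon could pass colony PCR, give no protection, and leave you blaming the backbone.

At least one type I BREX operon consistently comes out of DH10B with inactivating mutations, whereas going directly into the assay strain ER2683 gives correct constructs. Selection is the likely reason, and yours may behave differently. Still, you already have a proven host, so put the reaction straight into it. Sequence several plasmids completely, and expect an intact one to protect as before. If you also try DH10B and find varied damage, stop picking colonies from it.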